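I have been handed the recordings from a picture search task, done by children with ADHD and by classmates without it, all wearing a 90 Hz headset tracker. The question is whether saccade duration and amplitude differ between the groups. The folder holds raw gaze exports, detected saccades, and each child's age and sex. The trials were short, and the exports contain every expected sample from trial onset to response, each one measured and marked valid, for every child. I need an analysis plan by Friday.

My first thought is to average each child's saccades and regress those means on group, age and sex. Before settling on that, I should ask whether the tracker could have produced a group difference by itself.

That can happen when one group loses more samples. At 90 Hz a saccade covers only about five samples, so a brief gap can clip it, split it or erase it, and long saccades are hit most often. Even with most recordings under 1% loss and everyone past the exclusion cutoff, I would then report a second fit with percent invalid samples as a continuous covariate. I would do so even if the gaps came from ADHD restlessness, because a clipped saccade is still mismeasured.

Here, though, every expected sample in the analyzed period is present and valid. Loss is zero for each child, so no gap has cut any saccade, and a column of zeros has no slope to estimate. The ordinary analysis is the right one, and I will run it as follows.

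1. I will keep the saccades between trial onset and response, with the same detection settings for everyone.
2. I will compute one mean duration and one mean amplitude per child, since saccades from the same child are not independent.
3. I will plot both outcomes by group and against age.
4. I will fit `outcome ~ group + age + sex` for each measure. With one row per child, I need no participant random intercept.
5. I will inspect the residuals for unequal spread and influential points.
6. I will report each group difference, in milliseconds or degrees, with its 95% confidence interval.

The methods section will state that the analyzed periods contained no invalid samples, and I can then interpret the group estimates as usual.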